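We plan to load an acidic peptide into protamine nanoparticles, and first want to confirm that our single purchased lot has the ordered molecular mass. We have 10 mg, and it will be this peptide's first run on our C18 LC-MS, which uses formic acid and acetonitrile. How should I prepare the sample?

Most people would warn about TFA in the eluent suppressing ionisation, but you use formic acid.

The subtler issue is that your analyte passes over a lot of solid, whose many weak contacts can keep some of it. Acidic peptides injected without protamine can partly stay in a reversed-phase system, probably adsorbed, and emerge one injection later. That weakens standards and understates loading, which is why loading assays call for 75 µg/mL added protamine in every vial and a carry-over check.

You are asking only for a mass, though. Losing some molecules shrinks the peak without changing the mass of those that arrive, and no earlier lot can have left residue to impersonate yours. Dissolve a little, dilute it in starting mobile phase, and inject as usual without protamine.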